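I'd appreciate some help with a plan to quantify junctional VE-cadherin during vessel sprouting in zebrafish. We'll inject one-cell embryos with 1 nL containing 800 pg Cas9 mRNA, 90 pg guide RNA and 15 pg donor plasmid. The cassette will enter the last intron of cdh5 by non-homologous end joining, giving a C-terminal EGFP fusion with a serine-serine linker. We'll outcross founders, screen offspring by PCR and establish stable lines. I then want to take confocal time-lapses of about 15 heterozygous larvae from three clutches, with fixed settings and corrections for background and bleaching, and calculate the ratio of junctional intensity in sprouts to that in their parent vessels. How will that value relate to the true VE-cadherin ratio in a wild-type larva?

Your microscope will count mature EGFP made from one cdh5 allele, so the question is whether that is the same fraction of total VE-cadherin in sprouts and parent vessels. The insertion or tag could alter production or stability. However, the fusion remains under the native promoter, and any uniform change cancels: an allele expressed at 70% of normal gives the same ratio. To mislead you, the tag would have to act differently in the two places. C-terminal fusions generally preserve catenin binding and trafficking, and your heterozygotes also have untagged protein, so a large selective effect is unlikely if sprouting looks normal.

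Newly made protein could hide signal, because EGFP takes roughly tens of minutes to an hour to mature. Sprouts would look too dim if much more of their cadherin were that young. But the protein generally lasts for hours, and much junctional remodelling reuses molecules that are already fluorescent. I'd roughly estimate a bias of 10% or less, which matters only for subtle differences.

Other green signal could come from autofluorescence, vesicles or stray donor insertions. These are unlikely to trace endothelial junctions, and stable, outcrossed lines remove founder mosaicism and let unlinked insertions segregate away. Without a correct fusion, you would see darkness or diffuse fluorescence instead of crisp junctions. Without a real difference between sprout and parent, comparably sampled junctions would give a ratio near one.

Your value should therefore approximate the true wild-type ratio of junctional VE-cadherin, although it won't give absolute amounts. Sequence the insertion junctions, confirm normal vessel development, and compare unsaturated signal per unit junction length at similar depths and orientations. A measured ratio of 0.7 can then be read as about 30% less VE-cadherin at sprout junctions.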